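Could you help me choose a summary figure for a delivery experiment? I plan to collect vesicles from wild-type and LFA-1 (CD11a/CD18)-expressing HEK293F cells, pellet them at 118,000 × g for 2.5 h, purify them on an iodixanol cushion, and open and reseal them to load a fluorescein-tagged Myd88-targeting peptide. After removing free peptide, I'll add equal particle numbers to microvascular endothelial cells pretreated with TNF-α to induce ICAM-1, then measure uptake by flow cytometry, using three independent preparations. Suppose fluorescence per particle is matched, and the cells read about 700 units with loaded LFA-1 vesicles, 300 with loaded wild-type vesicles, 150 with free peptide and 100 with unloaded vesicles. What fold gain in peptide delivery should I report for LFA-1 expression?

The readings contain both peptide fluorescence and background. Unloaded vesicles give 100 units, leaving 600 attributable to peptide with LFA-1 vesicles, 200 with wild-type vesicles and 50 with free peptide. The raw ratio of 2.3 therefore understates the gain. Free peptide is a separate delivery route, so its 150 units should not serve as the blank. With particle numbers and fluorescence per particle matched, the two vesicle doses are comparable.

Opening and resealing could damage the integrin. However, both LFA-1 chains span the membrane, so they are much harder to strip than peripheral proteins. Some could be inactivated, but a vesicle roughly 100 nm across needs relatively few working copies to attach to a cell carrying roughly a hundred thousand or more ICAM-1 molecules. The extra 400 units argue that useful activity survives. Partial damage would reduce the advantage, and the comparison would still correctly describe the vesicles as prepared. Likewise, saturation of uptake would tend to compress the ratio at this dose.

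The other consideration is where the fluorescence sits. Binding can occur within minutes, while internalization takes roughly tens of minutes to hours, so some signal may remain on the surface. Fluorescein, with a pKa near 6.4, also dims severalfold in acidic endosomes. To explain the entire gain through brightness, the LFA-1 cargo would have to fluoresce three times as strongly per molecule in the cells, which requires a major difference in location. Greater capture through ICAM-1 is the simpler explanation, although flow cytometry alone does not establish arrival in the cytosol.

The figure to report is about threefold, calculated as (700 − 100)/(300 − 100). It should be described as the gain in background-corrected, cell-associated peptide fluorescence over wild-type vesicles at the tested dose and time. Calculate the ratio for each preparation and plot the three values with their geometric mean.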